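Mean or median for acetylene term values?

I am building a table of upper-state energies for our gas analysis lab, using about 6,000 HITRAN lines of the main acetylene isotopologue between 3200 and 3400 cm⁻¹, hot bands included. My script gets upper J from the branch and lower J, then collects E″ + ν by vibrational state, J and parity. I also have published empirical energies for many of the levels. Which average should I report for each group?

Check who belongs in each group first. A database can have correct positions, intensities and lower states but wrong branch letters on many lines. For acetylene near J = 20, one unit in J means nearly 50 cm⁻¹, and enough misplaced lines defeat a median too.

Find the parent list from the reference codes. Match fully assigned lines on exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Leave branch, upper J and upper parity out of the match, and vary the tolerances to confirm unique pairs.

Where labels conflict, or no parent is available, see which allowed empirical level at J″ − 1, J″ or J″ + 1 reproduces E″ + ν. Rule out parsing mistakes in the raw records, then fix branch and parity, saving the originals.

Now regroup and take means, excluding purely calculated positions. Any scatter caused by labels should be gone.

The evidence for this problem comes from another molecule, so acetylene may be fine. If your mismatch count is negligible, keep your existing groups.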